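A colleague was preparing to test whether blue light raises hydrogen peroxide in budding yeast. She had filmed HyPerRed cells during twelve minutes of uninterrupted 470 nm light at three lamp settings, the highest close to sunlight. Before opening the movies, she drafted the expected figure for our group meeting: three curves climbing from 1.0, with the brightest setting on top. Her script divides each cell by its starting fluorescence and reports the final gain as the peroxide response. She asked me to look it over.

Record the peroxide-insensitive C199S variant at all three settings, with identical imaging and timing, and divide by it. Without that reference, the script could report rising peroxide as a loss. Blue light bleaches HyPerRed, and the loss keeps accumulating, whereas oxidation can only about double the brightness.

The draft figure therefore needs redrawing. Each raw curve should hold near 1.0 for roughly two minutes and then fall, with the brightest setting steepest and lowest. The evidence for that timing is limited, so she should check it in her movies.

In the script, divide each cell's median fluorescence by its pre-illumination value to get f(t), for both strains. Then calculate R(t) = f_sensor(t)/mean[f_C199S(t)], matching time and lamp setting. Peroxide makes the sensor fade less than the control, so it is R that should climb, furthest at the highest setting.

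She should show mean R and its uncertainty beside both uncorrected traces, and describe it as a relative change that assumes the probes bleach alike.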